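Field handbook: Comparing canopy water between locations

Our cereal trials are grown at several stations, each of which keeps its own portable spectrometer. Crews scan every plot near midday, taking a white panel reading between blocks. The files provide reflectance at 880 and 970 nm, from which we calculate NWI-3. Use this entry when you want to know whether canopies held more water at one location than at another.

Reflectance at 970 nm can depend on a spectrometer's mirrors and grating, even after white referencing and even within one model. A likely reason is that silicon detectors respond weakly there, so stray light and residual dark signal, which the panel does not cancel, count for more. In NWI-3 = (R970 − R880)/(R970 + R880), a ratio R970/R880 that reads 2% high adds about 0.01, making the crop look drier. Evidence on these offsets is sparse, so measure their size and direction yourself.

1. List each station's mirrors, grating and processing settings. Where these differ, location and instrument are confounded, however tight the replicates.
2. Bring the instruments together and scan the same plots simultaneously. This is the essential step, because it holds the canopy constant. Match height, field of view, panel and smoothing, and include wet and dry plots covering your data's range. Arrange the same overlap before any upgrade.
3. Name one unit the reference and calculate d = NWI(reference) − NWI(other) per plot. Graph d against the pair's mean to see whether the disagreement depends on wetness.
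4. If there is no trend, add mean d to the other unit's values. Otherwise, fit a slope and intercept by Deming regression, since both units have error.
5. Confirm that corrected differences center on zero in held-out plots, preferably from another day, because a fit flatters its own data.
6. Combine calibration and sampling uncertainty, and interpret only location differences that exceed the total.

Without paired scans, report that location and instrument effects cannot be separated, and judge stress from leaf water potential. Comparisons within one instrument and session remain valid. Centering each location helps compare genotype patterns but erases any real location difference.

Skip the correction for one unchanged, stable unit, or when pairing shows negligible bias. Test indices at other wavelengths separately.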